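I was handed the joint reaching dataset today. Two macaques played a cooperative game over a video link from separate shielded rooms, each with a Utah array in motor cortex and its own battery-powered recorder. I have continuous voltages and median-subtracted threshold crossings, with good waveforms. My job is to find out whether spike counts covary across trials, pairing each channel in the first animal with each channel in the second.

Could anything push both channels of a pair across threshold together? Within one array, shared background voltage can survive median subtraction and inflate correlations, which would call for whitening across channels before detection. But each of my pairs spans two brains, two rooms and two isolated recorders, so its electrodes have no background voltage in common.

I will use the existing crossings. I will count them per trial, z-score the counts within each reach condition and compute Pearson correlations between the animals as usual.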